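Phosphoserine encoding is meant to give you a protein with a phosphate at one chosen position. You put a stop codon there and equip bacteria to read it as phosphoserine. But in strains unable to stop at that codon, a miss gets patched with an ordinary amino acid. You can harvest abundant protein with very little phosphate.

Notice why you'd be fooled. You measured how often the job got finished, and there was more than one way to finish it. Now let's visit a behaviour lab.

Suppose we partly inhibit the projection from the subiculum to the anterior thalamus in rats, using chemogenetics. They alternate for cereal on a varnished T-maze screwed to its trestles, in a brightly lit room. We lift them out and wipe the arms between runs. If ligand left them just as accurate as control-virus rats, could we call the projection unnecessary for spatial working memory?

Well, correct choices are our harvest. Remembering a place is the route we intended, and the patch is probably something like avoiding the arm with the rough varnish. Wiping deals only with smell. So we could dismiss a projection that matters.

We need a condition where the maze rotates between sample and choice, making every cue on it unreliable. Take a symmetrical cross and turn it unpredictably, 90° or 180°, either way. Always block whichever arm faces north, start from south, and reward the room location opposite the sample. Give at least four drug-free practice sessions with rotation. The evidence is thin, and rotation may also simply be harder, so check that controls remain well above chance. Then test both versions, at matched delays, before deciding what that projection contributes.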